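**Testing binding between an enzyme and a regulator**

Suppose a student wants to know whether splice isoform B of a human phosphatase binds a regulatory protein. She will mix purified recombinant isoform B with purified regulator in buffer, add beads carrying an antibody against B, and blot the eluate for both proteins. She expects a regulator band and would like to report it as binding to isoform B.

A pulldown recovers partners of whatever the antibody captures. In lysate, that can include a sister isoform despite a selective blot, as happens with one anti-PKM2 antibody in HeLa extracts. IgG misses this, so lysate experiments call for a sister blot and a bait-knockout pulldown.

This tube, however, holds only purified B and the regulator, leaving no sister to capture. Run the ordinary controls, using matched IgG with the mixture and antibody beads with the regulator alone. Report regulator recovery above both as binding to isoform B.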